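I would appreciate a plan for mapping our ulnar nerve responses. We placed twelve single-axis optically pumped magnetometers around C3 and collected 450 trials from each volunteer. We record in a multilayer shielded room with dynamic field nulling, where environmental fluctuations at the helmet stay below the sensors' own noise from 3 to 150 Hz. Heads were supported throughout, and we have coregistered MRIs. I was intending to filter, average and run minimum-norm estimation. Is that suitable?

Yes, your intended pipeline suits these recordings. An array like yours benefits from homogeneous field correction when substantial uniform interference reaches the sensors, as it can in a small passive shield even after reference regression. There, giving up around half the response can buy a larger reduction in noise. Your room already holds environmental fluctuations below sensor noise across the analysis band, so you have no reason to pay that price.

1. Band-pass at 3–150 Hz, and discard faulty channels and trials containing movement or muscle artefacts.
2. Epoch around each pulse, checking that the stimulus artefact does not spread into the response near 20 ms.
3. Estimate noise covariance from the prestimulus data and average the trials.
4. Build the usual lead field from each MRI and the measured sensor geometry, then calculate your minimum-norm maps.
5. Plot the lead field norm at each cortical location, and distrust peaks where it is low, particularly at the array's margin.

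You should expect the earliest cortical response near the hand region of the left central sulcus.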